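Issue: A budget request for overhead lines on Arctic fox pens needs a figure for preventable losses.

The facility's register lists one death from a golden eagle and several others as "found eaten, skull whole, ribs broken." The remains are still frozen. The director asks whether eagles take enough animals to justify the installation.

Quoting one loss could undervalue the lines, since feeding erases wounds, and eagles can leave skulls whole while severing ribs. Thaw the remains and open every mouth first, as foxes that bite back may keep feathers there. Photograph these, collect them and get the species confirmed. Then search under the upper neck and shoulder skin for talon marks with bleeding. Cost the project using wound-confirmed kills, then again adding probable ones, meaning those with eagle feathers in the mouth and no other apparent killer. Both figures may miss kills. The feather sign is unvalidated, so consult any pen footage.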